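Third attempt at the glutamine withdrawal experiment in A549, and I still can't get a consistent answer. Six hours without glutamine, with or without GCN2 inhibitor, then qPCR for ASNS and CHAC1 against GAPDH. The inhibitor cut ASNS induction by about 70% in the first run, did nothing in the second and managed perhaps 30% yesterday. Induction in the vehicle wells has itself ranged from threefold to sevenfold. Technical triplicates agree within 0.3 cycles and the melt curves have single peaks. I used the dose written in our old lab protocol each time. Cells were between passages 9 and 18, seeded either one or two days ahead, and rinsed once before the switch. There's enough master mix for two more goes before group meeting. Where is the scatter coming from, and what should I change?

The scatter most likely comes from the state of the cells at the switch. Your vehicle response varies more than twofold while the qPCR replicates are tight, and a marginal inhibitor dose could magnify that variation. I'd tackle these in order.

1. Standardise the cultures, because density and time since feeding both affect glutamine demand. Seed a fixed number two days ahead to reach 60 to 70% confluence, feed the evening before, and stay within a few early passages.

2. Make the withdrawal complete. One rinse leaves variable glutamine behind, so wash twice with warm glutamine-free medium and use one lot of dialysed serum. Give the controls the same washes and medium, with 2 mM glutamine added back.

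3. Verify the inherited dose. Make fresh single-use aliquots, pretreat for an hour and keep the drug in during starvation. Some GCN2 inhibitors activate the kinase at low concentrations, so underdosing can be particularly erratic.

4. Check GAPDH in your existing data today. If its raw Ct shifts with treatment by more than about half a cycle at equal RNA input, add RPLP0 or TBP. Also compare the fed controls' ASNS delta Ct across runs, since a raised baseline in the threefold run would suggest those cells were already stressed.

Before spending any master mix, run an ATF4 western after four hours of withdrawal with vehicle and your inhibitor at one third, one and three times the usual dose, alongside fed cells. Take the lowest dose that brings ATF4 near baseline into two identical, independently seeded qPCR experiments. Technical duplicates will do, leaving more mix for replicate culture wells.

If no dose suppresses ATF4, test the inhibitor against 100 nM halofuginone. Failure there implicates the compound, whereas success suggests that some of your glutamine response is independent of GCN2.

For group meeting, plot each run separately with its own vehicle control, and mark where the protocol changed.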